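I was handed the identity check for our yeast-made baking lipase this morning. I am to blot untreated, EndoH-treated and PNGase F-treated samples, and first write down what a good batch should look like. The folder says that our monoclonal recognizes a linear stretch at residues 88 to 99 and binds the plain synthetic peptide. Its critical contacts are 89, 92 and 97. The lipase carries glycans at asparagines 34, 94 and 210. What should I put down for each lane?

First I must compare the glycan positions with the whole epitope, and 94 falls inside it. PNGase F turns that asparagine into negatively charged aspartate, which might stop binding even though the antibody needs no sugar and 94 isn't a critical contact. So I'll write "possibly blank" for that lane, however tempting it is to expect better exposure. EndoH preserves the asparagine, so its lane may stay visible. Evidence for such failures is thin, so I'll check ours using a total-protein stain, an enzyme-only lane and an antibody that binds far from the glycans.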